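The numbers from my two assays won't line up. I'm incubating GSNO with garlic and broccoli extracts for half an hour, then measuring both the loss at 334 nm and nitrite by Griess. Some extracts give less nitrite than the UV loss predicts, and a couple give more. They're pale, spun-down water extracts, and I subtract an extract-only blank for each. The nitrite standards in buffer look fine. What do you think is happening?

Most likely both assays are responding to real differences between the extracts, because GSNO loss need not give nitrite one for one. Thiols can divert its nitrogen into ammonia, hydroxylamine and nitrous oxide, and some released NO escapes or is scavenged. Ascorbate, plentiful in broccoli, and thiols also suppress Griess colour, which standards in buffer won't reveal.

For the high results, I would first suspect nitrite already in the GSNO stock, which would show most in extracts that interfere least. Next, the UV may understate the loss, because an extract can brown or turn hazy differently with GSNO present. GSNO can also pass its nitroso group to other thiols, giving products that still absorb at 334 nm but may break down during the Griess step.

The quickest test is to spike each extract with known nitrite, say 20 µM, just before adding the reagents. Recovery of 90 to 110% suggests the shortfall is real chemistry. If recovery is poor, dilute five- to tenfold if sensitivity allows, or calibrate by standard addition. Treating an aliquot with 5 mM N-ethylmaleimide for ten minutes at neutral pH removes thiol interference, though not that from ascorbate.

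In the same run, measure both assays at zero and 30 minutes, with GSNO-only and extract-only controls at each time. Compare the changes, which cancels the starting nitrite, and keep the Griess development time fixed. Scan from 300 to 600 nm as well, since a rise around 450 nm, where GSNO barely absorbs, reveals browning or haze. Even pale extracts matter here, as an error of 0.01 equals about 11 µM GSNO in a 1 cm cell. A rinsed 3 kDa spin filter will remove haze and protein before reading.

If the mismatch remains, measure GSNO directly by HPLC for a few extracts from each group. I would then use GSNO loss as your measure of activity and report nitrite yield as a separate result.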